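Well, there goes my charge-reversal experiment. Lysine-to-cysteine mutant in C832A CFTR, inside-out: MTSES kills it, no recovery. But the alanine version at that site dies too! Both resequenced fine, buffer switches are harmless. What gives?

My bet is the background. C832A removes only one of eighteen cysteines, and cytoplasmic MTSES can inhibit it strongly with no recovery on washout, even at 50 µM. That would explain both mutants dying.

This varies between labs, so test C832A alone with the same solution. If it survives, losing the lysine probably exposes a native cysteine or makes its modification inhibitory. If it dies, confirm with fresh, pH-checked MTSES, then drop MTSES in this background.

On a dead patch, try fresh PKA and ATP to exclude rundown, then 10 mM DTT. Rescue by DTT supports a disulfide, though failure doesn't exclude one.

You could move both mutants into Cys-less CFTR, with V510A to help maturation, after checking that it tolerates MTSES. Meanwhile, comparing glutamate, glutamine and arginine substitutions would answer your charge question without MTSES. Run the parent control for MTSET too, since it can double or triple C832A current.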